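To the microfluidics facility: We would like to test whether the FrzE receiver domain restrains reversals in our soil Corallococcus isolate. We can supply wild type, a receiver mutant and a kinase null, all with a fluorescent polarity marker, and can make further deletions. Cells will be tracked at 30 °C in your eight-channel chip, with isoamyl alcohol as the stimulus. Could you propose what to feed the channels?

The choice matters because you are counting repeated switches after removing a suspected damper. Driven hard, an undamped pathway may cease switching instead of leveling off, probably because its signal becomes excessive. If your receiver domain does restrain the kinase, a generous alcohol feed could make the mutant resemble the null, and you would reject a correct hypothesis. For your isolate this is only a suspicion, and we cannot predict the concentration at which it might happen.

We suggest finding the wild-type plateau on a first chip. Then give each strain eight channels, at 0, 10, 20, 40, 50, 60, 100 and 150% of that concentration. Record every 15 seconds for at least 10 minutes per cell, and score a reversal only when the marker swaps ends.

This layout allows for a mutant that outpaces wild type at low doses yet hardly reverses at high ones. If that happens, please don't read the low rate as low signaling. Delete the counterpart of the amplifier FrzZ, if your isolate has one, and send us the single and double mutants. Reversals reappearing at high dose in the weakened double mutant would point to too much signal.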